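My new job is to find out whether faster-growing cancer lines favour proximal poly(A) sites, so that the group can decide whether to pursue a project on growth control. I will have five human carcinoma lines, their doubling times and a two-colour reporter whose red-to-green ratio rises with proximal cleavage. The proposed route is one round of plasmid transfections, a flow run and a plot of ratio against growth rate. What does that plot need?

It needs trustworthy gaps between lines. Transient reporters compress the gap between HepG2 and HeLa, perhaps owing to the plasmid's chromatin state. Similar compression in my panel would flatten the plot and tempt us to drop a good project. Integration gives those two lines a clearer separation, pointing the same way as their own genes.

So I'll insert the reporter with piggyBac, select independent pools of all five lines and measure log2(RFP/GFP). I'll check their order against endogenous isoform ratios by RT-qPCR, and only then plot them against growth rate.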